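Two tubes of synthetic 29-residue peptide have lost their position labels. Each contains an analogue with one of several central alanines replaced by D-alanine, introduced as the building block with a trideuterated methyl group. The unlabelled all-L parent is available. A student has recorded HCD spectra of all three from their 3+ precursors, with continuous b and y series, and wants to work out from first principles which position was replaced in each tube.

A fragment's mass is the sum of its residue masses plus a fixed terminal contribution. Inversion alone leaves that sum unchanged. An unlabelled D-residue must therefore be located through intensities, and in that case 3+ can conceal a site that doubly charged y ions from 4+ reveal.

These D-residues, however, carry three deuteriums. Each adds 1.0063 Da relative to hydrogen, giving 3.019 Da altogether. A fragment of charge z moves by 3.019/z in m/z if it contains the replacement, whichever precursor produced it.

Let the replaced position be k. The ion b(i) contains residues 1 to i, so it shifts when i ≥ k. The ion y(n) contains residues 30 − n to 29, so it shifts when n ≥ 30 − k. It follows that:

k = index of the first shifted b ion = 30 − index of the first shifted y ion.

Match the existing 3+ spectra within 10 ppm, using monoisotopic peaks, and find both transitions. Check that they agree and land on an alanine. The ordinary ladder reading identifies each tube without further acquisition.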